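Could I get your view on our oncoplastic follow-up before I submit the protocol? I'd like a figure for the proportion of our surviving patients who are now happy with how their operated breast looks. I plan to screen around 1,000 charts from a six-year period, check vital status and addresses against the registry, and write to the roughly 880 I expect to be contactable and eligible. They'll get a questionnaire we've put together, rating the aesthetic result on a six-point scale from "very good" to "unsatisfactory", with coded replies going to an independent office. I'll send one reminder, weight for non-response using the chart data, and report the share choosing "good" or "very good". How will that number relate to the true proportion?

I'll start with the questionnaire, since a home-made one might measure something other than intended. To mislead badly, it would have to make many women who dislike their breast's appearance call it good, or the reverse. But it asks the patient directly about appearance, and her opinion is the very thing you want. Gratitude or discomfort may colour some answers, but ratings unrelated to her perception are implausible. The labels matter a little: if the third category reads "satisfactory", some contented women will fall below your cutoff.

Then I think about what the mailing does besides delivering the question. A hospital letter can invite politeness, and a code can make a woman feel identifiable. Both could nudge ratings upward, although answering at home and replying to an independent office remove much of that pressure.

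Finally, the letter and reminder select who answers, and chart weighting corrects this only insofar as recorded factors, such as age and complications, predict satisfaction. As a rough illustration, if 70% reply and the rest are ten percentage points less satisfied even after weighting, the estimate is three points too high. A ten-point error would need a hidden gap of over thirty points, which seems unlikely, particularly as unhappy patients also have reason to reply. Excluding women who have died causes no bias, because your question concerns survivors.

I would therefore expect your number to be a reasonable estimate of the true proportion among eligible survivors, probably within several percentage points and perhaps slightly high. With around 600 replies, the 95% sampling margin would be roughly three to four points. I would submit the protocol as planned, and report the figure as the share currently rating their result good or very good, alongside the response rate and all six categories.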